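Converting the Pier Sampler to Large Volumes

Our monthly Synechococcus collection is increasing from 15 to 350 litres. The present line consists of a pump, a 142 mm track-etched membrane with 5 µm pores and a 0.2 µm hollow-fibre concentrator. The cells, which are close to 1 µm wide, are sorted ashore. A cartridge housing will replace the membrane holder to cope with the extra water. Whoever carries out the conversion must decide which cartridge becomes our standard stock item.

Most people would match the old pore size or allow ten to twenty times the cell width, wrongly assuming that anything smaller than the rating will pass. That is roughly true of the open holes in our membrane, but cartridge fibres also capture small cells inside the material. With a 20 µm polymer cartridge, be prepared for over a third of the harvest to go missing.

1. Begin with a small order of 35 µm pleated polypropylene. This grade can preserve the membrane's yield of over nine cells in ten. The benefit comes mainly from the coarseness, so a finer pleated unit is no substitute.
2. Make a test feed of cultured Synechococcus in seawater medium. Record its volume and its concentration by flow cytometry, so that the input is known.
3. Run it through the entire pier line at normal flow, because losses need to be measured under operating conditions. Replicate every cartridge, and include replicate membrane runs as the standard.
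4. Count the harvest and measure its volume. Work out (harvest concentration × harvest volume) / (feed concentration × feed volume) to obtain the fraction recovered.
5. Express that fraction as a ratio to the membrane's. Both lines share the concentrator, so the ratio isolates the effect of the cartridge. A value near one passes, and a distinctly lower value means you should try the next grade up.
6. Repeat with 350 litres from the pier before naming a stock item. Silt and plankton accumulate in use and may change how many cells get through.
7. Keep the sorting step, because more unwanted organisms will now reach the concentrate. Unsorted material is not a sharp size fraction.

Treat 35 µm as provisional, since little evidence lies behind it, and redo these checks when changing supplier. This guidance is not established for woven screens, larger cells or cells living on particles.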